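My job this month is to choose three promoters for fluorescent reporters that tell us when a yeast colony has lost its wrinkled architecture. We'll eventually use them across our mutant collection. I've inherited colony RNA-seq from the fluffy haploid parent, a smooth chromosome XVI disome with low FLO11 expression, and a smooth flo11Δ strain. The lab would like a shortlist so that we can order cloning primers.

Most people would start with the largest changes common to both smooth strains. But both are short of Flo11, and deleting FLO11 moves many genes, including FLO10 and the upstream regulators TEC1 and MGA1. Losing architecture alone can change very little. I could end up with three reporters of Flo11 loss that miss other smooth mutants entirely.

The primers will have to wait while I do the following.

1. I'll delete the cell wall gene CIS3 in the euploid parent, aiming for smooth colonies that still express FLO11. If they stay fluffy, I'll try other structural genes.
2. I'll sequence two independent isolates each of cis3Δ and flo11Δ beside the parent and disome. Chromosome XVI stays out of normalization. After calculating log2 fold changes against the parent, I'll subtract one from the disome's XVI values.
3. I'll verify that cis3Δ keeps most of the parental FLO11 transcript. Evidence for this control is limited to one background on rich medium, so it has to pass on our plates.
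4. I'll take the equally smooth mutant with the smallest response as my morphology estimate. A promoter that responds to smoothness should respond there as well.
5. I'll plot each deletion against the disome and compare the sizes of the strongest changes, since overall correlation can conceal the difference.
6. I'll shortlist only genes that move by similar amounts in every smooth strain. Those shared by just the disome and flo11Δ get filed as consistent with reduced Flo11, and disome-only genes as other genotype effects.

If fewer than three qualify, I'll hand over fewer than three. Even those need imaging in colonies, because the deletions may retain irregular edges, the quiet control may have side effects, and bulk RNA can miss local responses. Before anyone calls the rejected promoters Flo11 sensors, I'd restore FLO11 expression in the disome and see whether they recover.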